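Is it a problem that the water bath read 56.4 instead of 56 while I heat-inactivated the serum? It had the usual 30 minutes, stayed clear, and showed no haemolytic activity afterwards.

No, that's fine, and you can use the serum. A reading of 56.4°C is within the normal tolerance for heat inactivation, and an extra 0.4°C for 30 minutes makes no practical difference. The loss of haemolytic activity shows that the complement was inactivated, and the serum staying clear means there was no gross protein aggregation.

Note the actual temperature in your records and carry on. Freeze whatever you aren't using soon in single-use aliquots, at minus 20°C or colder.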